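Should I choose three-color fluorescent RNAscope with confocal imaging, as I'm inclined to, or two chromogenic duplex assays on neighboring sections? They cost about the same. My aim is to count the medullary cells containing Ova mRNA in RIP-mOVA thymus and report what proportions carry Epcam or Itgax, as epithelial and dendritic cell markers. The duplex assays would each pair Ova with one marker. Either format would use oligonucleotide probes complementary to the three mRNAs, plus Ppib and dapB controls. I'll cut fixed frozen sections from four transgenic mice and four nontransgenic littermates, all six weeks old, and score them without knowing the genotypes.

Ova-expressing cells are likely to be rare in the medulla, where epithelial and dendritic cells are closely interwoven. Confocal sectioning helps assign dots to the correct cell, and three colors show whether that cell carries one marker, both or neither. Neighboring duplex sections would estimate the two proportions from different cells and conceal ambiguous double positives. Autofluorescence is the main cost of fluorescence, but it should be modest at six weeks, and dapB and the littermates will reveal it. Ppib covers RNA preservation, while blinding limits scoring bias.

Those controls could all pass even if some Ova dots were not RNA. A probe complementary to the message is also complementary to one strand of the transgene, and conventional transgenes commonly integrate as tandem copies. If heat and protease pretreatment expose some of that DNA, it could yield a nuclear dot in a cell that expresses nothing. Littermates lack the sequence and dapB has no target, so the signal would look convincingly specific. RNAscope conditions normally disfavor DNA detection, making this a risk and not a certainty. However, true positives may have only a few dots, and every nucleus carries the transgene. Even infrequent DNA detection could inflate the count and create an apparent population of Ova-positive dendritic cells.

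Chromogenic detection would share this vulnerability while making it harder to tell a dot inside the nucleus from one above it. Location alone is also not decisive, since a real transcription site is nuclear. Sensitivity to RNase distinguishes the two more directly.

Use the three-color confocal assay, and before staining the full series, compare an RNase-treated transgenic section with an untreated neighbor. If Ova and Ppib signals both disappear, score as planned. If Ppib disappears but nuclear Ova dots persist, add an RNase-free DNase pretreatment and count only cells with cytoplasmic Ova signal.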